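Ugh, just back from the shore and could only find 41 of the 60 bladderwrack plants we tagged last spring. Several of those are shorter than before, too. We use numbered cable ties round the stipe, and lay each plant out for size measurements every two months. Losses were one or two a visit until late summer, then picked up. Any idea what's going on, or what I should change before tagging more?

I'd suspect the ties are chafing the stipes, with rougher weather from late summer finishing off weakened plants. However, losing a third can be natural for bladderwrack, and shorter plants often just reflect shed receptacles.

1. Tie damage shows as grooves or dark, soft tissue under the tie, or stumps ending at that height. If you find it, snip off the ties and put numbered markers in marine epoxy beside the holdfasts.
2. Natural loss should affect untagged neighbours equally. Look for torn fronds, spent tips, grazing scars and holdfasts that have come away with barnacles. Keep the shrinkage in your data, and tag more plants to cover attrition.
3. Lost or hidden tags make living plants look dead. Search for stipes with a rub mark, and map each plant from two fixed bolts.
4. Handling can crack dry fronds, so suspect it if only measured plants have breaks well above the tie. Wet them first and lay them out without pulling.

Check the survivors' stipes first, as that takes only one tide. If it's inconclusive, mark the next batch on the rock and split it into three groups of about 20: tied and measured, measured only, and just checked for presence. That separates ties from handling and background loss. For now, record the 19 as missing rather than dead.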